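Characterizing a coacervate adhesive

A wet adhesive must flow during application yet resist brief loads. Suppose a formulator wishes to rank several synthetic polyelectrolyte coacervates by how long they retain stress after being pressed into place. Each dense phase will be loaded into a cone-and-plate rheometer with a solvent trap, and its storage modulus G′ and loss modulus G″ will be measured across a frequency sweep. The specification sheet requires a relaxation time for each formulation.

Rheometer software commonly supplies the reciprocal of the crossover angular frequency. This is exact for a single Maxwell mode. With two modes whose times differ fivefold or more, it lies nearer the short time whenever the fast mode contributes more than about a fifth of the total viscosity, or a quarter as much as the slow mode. Some reconstituted biomolecular condensates show this behavior, which is a reason to test for it in adhesives. An affected formulation would retain stress longer than the software suggests.

1. Run an amplitude sweep and choose a strain within the linear range. Then collect the frequency sweep at constant temperature, excluding points compromised by low torque or inertia.

2. Fit the complex modulus G* = G′ + iG″ to G* = Σ iωηₖ/(1 + iωτₖ), with ω in radians per second. Minimize the logarithmic residuals of both moduli together. Make one fit with a single element and another with fast and slow elements, numbered 0 and 1. If τ₀ is not resolved from zero, reduce that element to a dashpot, iωη₀.

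3. Establish whether either model actually follows the curves. This step deserves the most care, because the two-element procedure comes from simple droplets measured at 0.5–40 Hz. A rheometer often reaches much lower frequencies, and polydisperse polymers may relax over a broad spectrum. If both fits leave patterned residuals, compare the full curves at the intended loading timescale.

4. Withhold the one or two slowest oscillations and recalculate τ₁. If it changes appreciably, or its reciprocal is below the sweep, acquire lower frequencies or specify it only as an apparent time over the stated range.

5. Check η₀ + η₁ independently by tracking tracer beads in the dense phase.

Enter the software's value for formulations described by one element, or for which a well-resolved τ₁ agrees with it. Where two elements fit distinctly better and τ₁ is much longer, enter τ₁ with its uncertainty, note τ₀ and η₀/η₁, and rank that adhesive by τ₁.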